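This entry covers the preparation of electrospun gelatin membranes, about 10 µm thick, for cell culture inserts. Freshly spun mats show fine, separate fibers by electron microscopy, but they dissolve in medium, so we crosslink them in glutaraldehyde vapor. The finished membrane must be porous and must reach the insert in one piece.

Vapor above aqueous glutaraldehyde is very humid and can fuse bare gelatin fibers.

1. Spin about 175 µm of polyvinylpyrrolidone (PVP), then gelatin on top, because PVP appears to absorb the moisture.
2. Crosslink both in a closed chamber over 25% glutaraldehyde for 90 minutes, in a fume hood. The PVP collapses into a film while the gelatin keeps its shape.
3. Clamp the stack dry, gelatin up, so the film supports mounting.
4. Immerse to dissolve the PVP, then quench toxic aldehyde with glycine and wash.

Evidence is limited, so compare fiber diameters against an unbacked mat.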